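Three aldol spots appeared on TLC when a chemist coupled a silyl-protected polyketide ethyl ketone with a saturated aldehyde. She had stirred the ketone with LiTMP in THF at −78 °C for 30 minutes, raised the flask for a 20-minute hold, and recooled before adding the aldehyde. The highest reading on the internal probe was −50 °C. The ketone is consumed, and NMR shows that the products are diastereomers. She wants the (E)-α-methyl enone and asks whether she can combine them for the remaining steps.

Combine the diastereomers and carry on as usual. The reason follows from how the alkene mixture forms.

Let diastereomer i make up a fraction xᵢ of the adducts, and let eᵢ be the fraction of it that eliminates to E. With complete conversion and equal recoveries, the overall E fraction is Σxᵢeᵢ. If every eᵢ were close to one, composition would be irrelevant. If they differ, anything that shifts the xᵢ values can shift the final geometry.

This is a plausible, unproven explanation for why LiTMP enolization of such ketones above −30 °C can end in roughly three parts E to one part Z. Her solution peaked at −50 °C, so that cause is absent. Adducts formed this cold can be pooled with high E selectivity expected, and multiple spots do not change that.

She should acetylate in THF with acetic anhydride (4 equivalents) and DMAP (5 equivalents) for half an hour at 0 °C, then eliminate overnight with DBU (35 equivalents) in THF at room temperature. Both reactions need pH 7 buffer and purification, and routine NMR will establish the ratio.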